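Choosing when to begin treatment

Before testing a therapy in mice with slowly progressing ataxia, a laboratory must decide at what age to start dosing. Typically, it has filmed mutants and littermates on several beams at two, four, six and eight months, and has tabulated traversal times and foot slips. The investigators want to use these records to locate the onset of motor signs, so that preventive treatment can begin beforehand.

Taking onset as the age when the time curves separate could schedule a preventive treatment after signs have begun. Mildly affected mice may switch to crawling and still keep pace with walking littermates. Their grip might also limit slips. Onset should therefore be judged with the manner of crossing in hand.

First confirm that the recordings are adequate. A suitable design has two training days followed by three trials each at 12, 10, 8 and 6 mm, in that order, with the underside and hindlimbs visible. Control performance should show that the series spans easy to difficult. The earliest change may be restricted to the intermediate beams or to the finest.

Next comes the decisive step. Fix the scoring rules, conceal genotype, and sort every attempt into one of three classes. A walk has the paws on top and the abdomen lifted. A crawl has the abdomen dragging or the limbs clasping the sides. A failure ends in a fall, jump or rescue. Walking success is the number of walks divided by the total of all three.

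At each age and diameter, count the mice that walked a majority of attempts and compare genotypes by Fisher's exact test. Divide 0.05 by the number of diameters, and allow also for testing several ages. Tabulate times and hindlimb slips over a central 70 cm by style, remembering that walks alone can omit the sickest animals.

At the candidate onset age, check body weight and hanging-wire performance for other explanations. Corroborate on a horizontal ladder, looking for shortened steps, altered limb coordination and uneven timing. The last is measured by CV2, the mean of 2|b − a|/(a + b) for successive step times a and b.

Begin dosing before the earliest confirmed deficit in any outcome. Laboratories report differing results, and some crawling lines are slow as well, so time crawls against walks on one beam to learn whether masking occurs in your colony.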